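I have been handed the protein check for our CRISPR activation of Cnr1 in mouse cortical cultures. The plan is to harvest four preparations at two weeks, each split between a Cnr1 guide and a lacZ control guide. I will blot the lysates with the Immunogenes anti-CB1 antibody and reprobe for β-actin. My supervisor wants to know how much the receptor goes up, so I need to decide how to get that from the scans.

This antibody's two bands respond differently to activation. The faint one near 45 kDa climbs about two- to fivefold, while the strong one near 33 kDa shows no clear change, so boxing only the strong one would suggest failure. Labs differ on this, so I will check it in our lysates, using twofold dilutions to find each band's linear range. I will divide each band by actin, then by that band's control mean. My supervisor will get two fold changes labeled by mass, with 45 kDa as my first-choice readout.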